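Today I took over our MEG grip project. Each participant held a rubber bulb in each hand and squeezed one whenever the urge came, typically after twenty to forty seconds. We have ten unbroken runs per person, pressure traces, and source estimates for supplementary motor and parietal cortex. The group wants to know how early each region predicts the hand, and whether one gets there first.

If I work backward from squeezes, I exclude all the times a similar pattern led nowhere. Whatever separates the hands at the squeeze will also linger backward in a slow signal. The more sluggish region could win without predicting anything, and cross-validation, causal filters and label shuffles would not warn me.

First, I will keep whole runs and end a past-only window every quarter second throughout each wait. This matters most, because the coming squeeze must not determine where I sample.

Second, I will tag each window with the next hand, and with left, right or nothing within one, two, four and eight seconds. Test data will retain their natural proportions. I must not regroup windows by time remaining.

Third, I will estimate I = H(R) − H(R|S), where H is entropy, R the outcome and S the signal. In practice, that is the drop in log loss on held-out runs when I add MEG to a model lacking it. Hand and timing get separate scores.

Fourth, I will cluster each region's patterns into states and estimate the transition matrix at step Δt. Its eigenvalue of second-largest magnitude, λ, gives the relaxation time τ = −Δt/ln|λ|. I will select history length by held-out likelihood and check that τ holds steady across state counts.

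Fifth, I will simulate those dynamics, allowing hand-associated states to trigger squeezes only when an independent random gate opens, tuned to our squeeze rate. If my aligned decoder gives the same ramp on simulated and real data, its onset cannot establish an early decision.

I will report only horizons that pass the forward test, and compare τ before ranking regions. If τ approaches our waiting times, slow states might truly forecast the hand. These steps come from simple models, are unvalidated on recordings and need plenty of data, so I will check that they recover a planted predictive signal in simulations as long as our sessions.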